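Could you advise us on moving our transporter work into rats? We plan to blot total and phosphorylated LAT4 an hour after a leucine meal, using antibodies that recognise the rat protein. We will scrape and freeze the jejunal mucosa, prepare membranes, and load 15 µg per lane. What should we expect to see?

Your target will spend time in disrupted material with active enzymes, and such mixtures keep consuming their original contents. Shortened proteins can disappear even from chilled lysate during binding assays, possibly through the cell's own disposal machinery, and so seem not to bind.

Scraping probably exposes LAT4 to digestive proteases, so I suspect you would see faint bands or fragments and miss any meal response.

In mice, scrapings can be too degraded for LAT4 blots, while slower villus isolation preserves usable protein and detectable phosphorylation changes. For rats, pilot both on adjacent segments. For villi, wipe off mucus, wash three times in calcium- and magnesium-free PBS, rotate for 30 minutes in 2 mM EDTA, and shake into fresh PBS, all at 0–4°C with inhibitors. Adopt this if it retains more full-length LAT4.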